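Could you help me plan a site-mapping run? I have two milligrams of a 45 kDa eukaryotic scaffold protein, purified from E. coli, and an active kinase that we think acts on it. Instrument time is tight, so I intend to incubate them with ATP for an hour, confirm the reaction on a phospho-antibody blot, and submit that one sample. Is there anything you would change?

Book two samples. Your scaffold needs no kinase domain to arrive already phosphorylated, because E. coli can modify its serines, threonines and tyrosines. How often is uncertain, so measure it.

Split one preparation, and incubate the halves with and without kinase. Blot and map them together, searching all three residues. Divide unsaturated signals by scaffold amount, subtract the no-kinase values, and credit only reproducible gains that require ATP and active kinase. Keep the second sample even if you pretreat with phosphatase, since bacterial phosphate may survive.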